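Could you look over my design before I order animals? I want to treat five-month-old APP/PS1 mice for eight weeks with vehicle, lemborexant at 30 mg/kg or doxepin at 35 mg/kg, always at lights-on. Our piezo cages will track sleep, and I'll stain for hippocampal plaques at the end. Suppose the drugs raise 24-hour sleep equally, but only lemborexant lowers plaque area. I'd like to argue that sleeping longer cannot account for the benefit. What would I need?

You would need to confirm the sleep match by EEG/EMG. Piezo cages infer sleep from movement and breathing, and in amyloid-model mice they overstate it more under that doxepin regimen than under lemborexant, especially in the dark phase. Your groups could have identical readings while one really sleeps longer.

Before the eight-week run, implant a subset and allow 5 days of recovery. Record EEG/EMG and piezo together for 3 days each under vehicle and both drugs, using your doses at lights-on. Balance the order, and leave washouts long enough to clear each drug, starting from 3 days.

Score wake, NREM and REM in 10-second epochs, then summarize by hour and by light and dark phase. Subtract EEG sleep from piezo sleep for every mouse, treatment and phase to see the bias.

The deciding number is the between-drug difference in EEG sleep. Its confidence interval must exclude differences that are substantial relative to the sleep gained. If the drugs clearly differ, try adjusting doses by EEG and recheck. If the interval is wide, add mice. Until the match passes, write "piezo-estimated sleep" and keep duration as a possible explanation.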